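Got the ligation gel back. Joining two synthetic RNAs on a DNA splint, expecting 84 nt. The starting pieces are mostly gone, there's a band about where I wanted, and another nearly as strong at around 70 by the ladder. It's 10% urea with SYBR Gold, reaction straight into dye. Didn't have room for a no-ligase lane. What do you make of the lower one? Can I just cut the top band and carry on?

I'd hold off cutting until you've run one more gel. My best bet for the lower band is RNA still paired with the DNA splint. A long hybrid can survive urea, particularly if the sample went in unheated with salt and magnesium, and SYBR Gold stains it well. Its position against the ladder says little about its length. That also puts the top band in some doubt, because two unligated pieces held on a splint could run near 84, and would make the starting pieces disappear too.

Treat a small aliquot with RNase-free DNase I for 15 to 30 minutes at 37 °C. Add several volumes of 95% formamide with EDTA in excess of the magnesium, heat at 90 to 95 °C for three minutes, and load straight onto a gel pre-run to about 50 °C. Beside it, run the reaction heated without DNase, a no-ligase mix, and the splint and each RNA alone. Use an RNA ladder if you can, since DNA markers run somewhat faster than RNA of the same length.

If the lower band disappears with DNase or shows up only when the splint is mixed with RNA, it is a hybrid. If heating alone clears it, it is a hybrid or a folded form of the product, and the same handling fixes both. If it survives everything and needs ligase, suspect a side product, such as a circle of the phosphorylated piece or ligation of a truncated RNA. The RNA-only lanes should reveal truncations, which you can remove by gel-purifying the pieces. For circles, anneal at about equal molar amounts before adding enzyme and use T4 RNA ligase 2, which favors nicks.

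A band near 84 that needs ligase and survives both DNase and heat is your product. Treat the rest the same way, locate it by brief UV shadowing, elute into 0.3 M sodium acetate with 1 mM EDTA, and precipitate. If this gel holds all your material, cut both bands now and test a little of each eluate.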